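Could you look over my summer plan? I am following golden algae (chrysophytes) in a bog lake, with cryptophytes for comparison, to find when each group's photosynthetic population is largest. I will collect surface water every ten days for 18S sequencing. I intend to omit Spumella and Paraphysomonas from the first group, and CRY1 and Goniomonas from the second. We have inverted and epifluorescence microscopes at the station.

Make microscopy your primary measurement. Chrysophytes have lost photosynthesis repeatedly, so colorless forms sit close to pigmented ones in 18S trees and can slip past an exclusion list. Your comparison group seems to share the difficulty: even with CRY1 and Goniomonas gone, many cells without visible plastids may remain under algal names. That rests on slim evidence, which your counts can help test.

1. Preserve cells from every DNA collection, both in Lugol's solution and fixed on frozen filters.
2. In settling chambers, enumerate and size the recognizable members of each group that contain chloroplasts.
3. Identify small cells with fluorescent group probes whose specificity you have verified, and classify each by chloroplast autofluorescence. Include a pigmented control to detect fading.
4. Build both seasonal curves from plastid-bearing cells per milliliter, or multiply by each taxon's average volume and sum for biovolume.
5. Set the reads, colorless counts and pigment measurements beside those curves.

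Where reads surge without pigmented cells, suspect heterotrophs, though gene copy number or a decline in other plankton could also be responsible.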